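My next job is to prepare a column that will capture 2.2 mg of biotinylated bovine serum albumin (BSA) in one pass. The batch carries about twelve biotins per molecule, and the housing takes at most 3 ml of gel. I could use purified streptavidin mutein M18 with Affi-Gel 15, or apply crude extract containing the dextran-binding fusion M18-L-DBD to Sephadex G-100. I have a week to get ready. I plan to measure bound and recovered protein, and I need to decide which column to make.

The fusion is tempting, since its tetramers are oriented and it purifies itself onto the beads. But I have time to spare and no spare volume, so I need the most binding per ml.

First I set the requirement: 2.2 mg in 3 ml is about 0.73 mg/ml.

Next I estimate each capacity as nmol of tetramer per ml × BSA per tetramer × 66 kDa ÷ 1,000. Sephadex saturates near 5 nmol/ml and binds about 1.5 BSA per tetramer, giving 0.5 mg/ml. Affi-Gel with 1 mg of M18 per ml has about 15 nmol/ml and binds about one BSA per tetramer, provided coupling is complete, giving 1 mg/ml. The twofold capacity difference holds for this BSA regardless of that assumption.

Density decides it. Three times the ligand outweighs the fusion's better efficiency. Random orientation or modified lysines might explain the coupled protein's poorer showing per tetramer, and surface crowding or pore exclusion might explain the sparse Sephadex, but none of these is proven.

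The fusion column would hold only about 1.5 mg, and extra extract cannot raise a saturated bed's capacity. Running it half saturated, with the aim of letting detached ligand rebind, would cut that to 0.75 mg. The Affi-Gel column should hold up to about 3 mg.

My steps will be these:

1. I will exchange the M18 into an amine-free coupling buffer and couple 3.5 mg to 3.5 ml of Affi-Gel 15, then block the remaining reactive groups and wash.
2. Since this preparation is new to me, I will overload 0.2 ml of it and an equal bed of blocked, ligand-free gel with 0.5 mg of BSA each, using my working contact time.
3. I will subtract the protein in the flow-through and washes from the input, deduct the blank's uptake and divide by 0.2 ml.
4. I will assay the eluate as well, because bound protein is not necessarily recovered.
5. I will pack 3 ml of the amine-coupled gel and load the 2.2 mg, about three-quarters of its expected capacity.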